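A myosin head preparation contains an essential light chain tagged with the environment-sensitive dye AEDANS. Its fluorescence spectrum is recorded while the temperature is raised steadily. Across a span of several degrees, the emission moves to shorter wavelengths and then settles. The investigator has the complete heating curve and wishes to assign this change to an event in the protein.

Question 1. Does the shift demonstrate burial in denatured protein?

Answer. It does not, because the detached chain creates its own dye environment and can emit bluer than the bound chain.

Question 2. What should be measured?

Answer. Compare unheated spectra of free and bound labelled chain, then heat the free chain alone. Existing evidence is too slight to assume the direction.

Question 3. How are those controls read?

Answer. A bluer free chain with no thermal step points to probable release during regulatory-domain melting. Matching spectra mean that release alone is insufficient.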